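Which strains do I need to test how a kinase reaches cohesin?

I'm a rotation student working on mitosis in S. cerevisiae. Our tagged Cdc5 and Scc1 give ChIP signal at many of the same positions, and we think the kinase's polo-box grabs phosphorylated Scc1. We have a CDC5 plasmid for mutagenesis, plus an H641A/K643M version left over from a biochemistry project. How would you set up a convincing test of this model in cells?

Build W517F/V518A/L530A and use it as your main docking mutant. It disrupts the peptide-binding cleft and removes nearly all Cdc5 from cohesin sites. Adding W517F to your H641A/K643M plasmid also works.

The plasmid as it stands changes only the two "pincer" residues that contact phosphate. That is enough to cripple peptide binding in a tube, but in cells you should expect about 50–70% of the ChIP signal to survive. You could easily mistake that for a second pathway. The intact cleft and multiple docking sites on Scc1 may sustain binding, though that explanation is untested.

1. Express each tagged allele from the native CDC5 promoter in a strain with a repressible wild-type copy. You need that copy because W517F/V518A/L530A cannot support growth. Include tagged wild-type and untagged controls.

2. Arrest in G1, repress the wild-type copy for about 30 minutes, and release into a G2/M arrest with repression maintained.

3. Perform ChIP at several cohesin sites on chromosome arms. Centromeres report poorly because they have little Cdc5 relative to cohesin.

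4. From ChIP/input values, calculate each site's retained fraction as (mutant − untagged)/(wild type − untagged).

5. Blot to confirm equal protein levels. Cleft substitutions could disturb folding, so signal loss alone does not establish a need for phosphorylation.

6. Test Scc1 by changing candidate priming serines and threonines to alanine in groups, and check that it still binds chromosomes. Look beyond Cdk consensus sites, whose mutation leaves recruitment intact. Changing serines 183, 194, 195, 219 and 220 together removes Cdc5 from cohesin sites.

The expected percentages rest on limited measurements of this one kinase and partner. Run your pincer allele alongside the cleft allele to see the difference in your own strains, and label it a partial loss of function.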